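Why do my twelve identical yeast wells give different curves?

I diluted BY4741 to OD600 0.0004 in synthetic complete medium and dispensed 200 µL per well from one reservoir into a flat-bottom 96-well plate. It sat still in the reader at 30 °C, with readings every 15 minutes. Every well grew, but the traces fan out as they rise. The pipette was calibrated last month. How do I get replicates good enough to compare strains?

Most people would first seal the plate against evaporation or redo the dispensing. Before either, look at the well bottoms after about a day of growth. You will probably see distinct specks.

Each speck is a microcolony, formed where a cell landed and kept dividing. Your reader looks through just part of the well, so equal cell numbers can give unequal readings, depending on which specks lie in the light path. Even a thousand founders, with their reassuring 3% counting error, cannot prevent this. Light escaping between colonies should also lower the OD, although by how much is poorly established.

You need enough cells to carpet the floor. Measure a log-phase culture in a cuvette and dilute it to about OD600 0.01, which is 25 times your present inoculum. Keep your 200 µL and your reading interval. Don't switch on simple shaking, which can clump yeast.

That density is only a starting point, so try 0.0025, 0.005, 0.01 and 0.02 in quadruplicate. Keep the thinnest one that produces a smooth layer and superimposable traces.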